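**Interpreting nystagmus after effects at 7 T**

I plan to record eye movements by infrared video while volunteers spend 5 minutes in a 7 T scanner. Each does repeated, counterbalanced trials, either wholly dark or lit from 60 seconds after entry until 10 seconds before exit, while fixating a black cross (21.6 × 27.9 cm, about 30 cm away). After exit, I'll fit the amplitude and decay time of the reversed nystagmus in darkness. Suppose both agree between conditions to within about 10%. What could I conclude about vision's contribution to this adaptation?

The obvious reading is that vision contributes little to this adaptation. The field acts on ionic currents in the endolymph, producing a sustained force on the semicircular canal cupulae whether the lights are on or off. Adaptation gradually opposes that signal, and the reversed nystagmus after exit reveals how much has built up. If vision were driving the process, fixation should change the size or decay of that aftereffect.

What could undo this is a visual stimulus too weak to make the conditions meaningfully different. Might a simple cross miss a large effect that a full-field pattern would reveal? For that, the cross would have to give little evidence that the eyes were drifting. At 30 cm, however, it spans roughly 40 by 50 degrees, with contrasting edges running through central vision. Even a small spot strongly suppresses peripheral vestibular nystagmus, so this target supplies ample feedback, and a richer pattern would have little remaining drift to correct. Your recordings will show that suppression directly.

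The exposure is also substantial. The cross is visible for 230 of the 300 seconds, about three quarters of the time available for adaptation. Both conditions are then measured in darkness, so ongoing fixation cannot mask a difference in what was stored.

The straightforward reading therefore holds. Provided the confidence intervals on the within-person differences are about as tight as that 10% agreement, you could conclude that fixation has little effect on the amplitude or decay of the aftereffect from a five-minute exposure. Vision suppresses the eye movements while the underlying adaptation proceeds largely unchanged, consistent with a process driven mainly by the sustained vestibular imbalance.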